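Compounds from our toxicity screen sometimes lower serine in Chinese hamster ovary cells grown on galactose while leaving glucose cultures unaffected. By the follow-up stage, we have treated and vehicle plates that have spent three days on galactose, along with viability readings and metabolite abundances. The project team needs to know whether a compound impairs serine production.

1. Leave the galactose medium and compound in place to preserve the established state.
2. Add a little concentrated [U-¹³C₆]glucose. It labels the precursor 3-phosphoglycerate rapidly, while glutamine contributes little and galactose is used slowly.
3. Quench after 10 and 30 minutes. An established block can persist that long despite glucose.
4. Verify that the 3-phosphoglycerate M+3 fraction is substantial and similar across treatments, because lower phosphoserine and serine fractions then indicate a downstream block.
5. Measure unpulsed pools too, since this approach has little validation and very fast recovery could hide inhibition.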